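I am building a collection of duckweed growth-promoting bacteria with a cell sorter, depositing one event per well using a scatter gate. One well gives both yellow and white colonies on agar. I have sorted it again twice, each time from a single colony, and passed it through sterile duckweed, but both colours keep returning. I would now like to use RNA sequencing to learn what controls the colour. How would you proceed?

Hold the RNA work until you know how many organisms you have. A sorter deposits events, and a small clump can pass a scatter gate as one event. Attached partners could survive every sort and colonise duckweed together, leaving you to mistake differences between organisms for gene regulation.

1. Disperse before isolating again. Give a single colony five minutes on the highest vortex setting in buffer containing sodium deoxycholate. This approach rests on slim experience with nodule isolates, so compare a range of weak concentrations with plain buffer. Both colours must survive, or a poisoned partner could pass for a separated one.
2. Plate serial dilutions, keep them a week or longer, and subculture several colonies of each colour.
3. Check whether each line holds its colour, including after growth alone on duckweed with uninoculated controls.
4. Compare replicate BOX-PCR profiles, 16S and housekeeping genes.

If you obtain stable, distinct strains, catalogue them separately and retest growth promotion. If the colours match genetically and dispersed cells still produce both, your expression experiment makes sense.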